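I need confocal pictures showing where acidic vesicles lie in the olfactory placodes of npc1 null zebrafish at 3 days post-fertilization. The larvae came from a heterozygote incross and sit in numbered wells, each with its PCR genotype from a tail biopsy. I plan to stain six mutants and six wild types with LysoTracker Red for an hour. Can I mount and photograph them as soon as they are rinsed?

Normal and npc1 mutant larvae both take up LysoTracker at this age, and they differ mainly in how long they keep it. When fluorescence must identify the mutants, you therefore wait about two hours in dye-free water and choose those with persistently bright placodes.

Your fish already have PCR genotypes, so nothing depends on telling them apart by brightness. Go ahead and rinse, anesthetize, mount and image promptly, while vesicles in both groups are well labeled. Keep timing and settings consistent, and track each well number. Waiting would only weaken the wild-type pictures.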